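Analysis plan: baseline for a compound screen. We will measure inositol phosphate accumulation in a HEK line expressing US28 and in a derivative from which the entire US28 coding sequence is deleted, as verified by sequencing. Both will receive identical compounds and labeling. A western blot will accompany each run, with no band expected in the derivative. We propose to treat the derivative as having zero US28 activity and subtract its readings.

The derivative lacks the coding sequence, so its zero does not depend on the blot. A missing band misleads when expression has only been lowered, because US28 can keep signaling strongly at levels a western blot misses. Here no receptor can be made, and these cells are the proper source of background.

We will express inositol phosphate counts as a fraction of total incorporated label and subtract the derivative's value under the same treatment. The analysis will proceed as proposed, with the derivative defining zero US28 activity.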